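Can material be fully alive and still be altered by how it was kept? Mouse melanoma cells grown too densely darken and become worse at forming tumours, probably because they mature and slow down. Their viability can remain high throughout. In general, passing one health check doesn't show that earlier conditions have left other properties untouched.

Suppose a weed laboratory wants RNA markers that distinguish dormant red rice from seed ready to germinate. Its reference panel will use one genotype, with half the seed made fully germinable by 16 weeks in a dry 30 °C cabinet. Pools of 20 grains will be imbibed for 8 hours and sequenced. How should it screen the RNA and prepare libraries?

| Role | Melanoma cells | Red rice |
|---|---|---|
| Earlier condition | Crowding | Warm storage |
| Reassuring check | Viability | Germination |
| Altered property | Tumour formation | RNA integrity |

The size of the change is particular to the rice: expect an RNA Integrity Number (RIN) of 8–9 when dormant and about 6–7 when afterripened, despite imbibition. Storage damage probably contributes. A cutoff of 7 could remove half the panel, and an apparent dormancy marker might really report storage. Crowded cells can be replaced, but these seeds are needed, so:

- Confirm the gap by extracting both groups together.
- Arrange acceptance of RIN near 6, with one tolerant library method throughout.
- Also incubate both groups for 8 days at 10 °C to obtain a second low-RIN set.
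- Compare expressed gene counts, abundant transcripts and clustering. Strong divergence in just one low-RIN set would argue against degradation as its cause, although individual markers could still be biased.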